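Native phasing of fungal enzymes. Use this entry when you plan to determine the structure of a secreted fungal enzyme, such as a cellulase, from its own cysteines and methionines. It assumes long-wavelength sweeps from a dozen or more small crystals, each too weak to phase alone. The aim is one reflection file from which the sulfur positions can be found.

1. Gather every unmerged sweep, even those without detectable anomalous correlation, because weak sets can contribute collectively.
2. Combine them with phenix.scale_and_merge. In weak, little-damaged Ric-8A data, this reveals most sulfurs where near-default AIMLESS reveals almost none.
3. Check the half-set anomalous correlation, search with SHELXC/D and confirm by density modification, since the gain is established for Ric-8A and is only a starting point for fungal enzymes.
4. Reject crystals or collect more only after this, because an empty AIMLESS merge can come from measurements that contain signal.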